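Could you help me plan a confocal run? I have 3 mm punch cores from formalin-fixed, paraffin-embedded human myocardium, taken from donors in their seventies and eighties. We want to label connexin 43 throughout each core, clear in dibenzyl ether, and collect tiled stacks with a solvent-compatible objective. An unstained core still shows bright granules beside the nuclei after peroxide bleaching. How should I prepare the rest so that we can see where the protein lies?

Those granules are probably lipofuscin. Quench them with copper sulfate before the cores meet any antibody. Slide protocols usually put copper after staining, but in thick, cleared tissue that order dims the specific label along with the pigment. Copper probably acts on the bound fluorophores, although this is unproven, and you cannot rely on washing to revive them. The loss occurs in the sample, so confocal optics will not avoid it.

Shake gently at room temperature except where noted.

1. Deparaffinize and rehydrate. Dehydrate through graded tetrahydrofuran (THF), delipidate overnight in 2:1 dichloromethane:THF, and rehydrate.
2. Bleach in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in darkness. Give two one-hour PBS washes.
3. Incubate for three hours in the dark in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. The suppression will last through the weeks ahead.
4. Give two one-hour PBS washes and another overnight.
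5. If pilot staining is weak, retrieve with 10–30% formic acid for three hours and wash. Heated citrate or Tris-EDTA can destroy the cores.
6. Permeabilize, block, and label at 37°C for up to four weeks. Add antibody gradually to avoid a dark center. For example, four 1:800 doses half a week apart give 1:200.
7. Wash, dehydrate in THF, delipidate in dichloromethane, and clear in dibenzyl ether.

The evidence for this order is qualitative, and results differ among labs, so begin with matched cores prepared with and without copper, including no-primary controls. Hold laser power, gain, and pinhole constant. Measure background and background-subtracted connexin signal separately at the edge and center, and proceed if the granules fade while the junctions stay bright.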